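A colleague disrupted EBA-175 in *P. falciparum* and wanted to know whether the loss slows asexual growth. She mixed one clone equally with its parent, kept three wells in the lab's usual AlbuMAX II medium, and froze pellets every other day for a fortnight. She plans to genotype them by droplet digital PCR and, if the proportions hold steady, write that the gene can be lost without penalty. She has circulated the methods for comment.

Repeat the competition in human serum and AlbuMAX simultaneously before drawing that conclusion. The penalty for losing an invasion ligand can be barely visible in AlbuMAX and many times greater in serum, so steady proportions in these pellets would leave the question open.

Prepare both media from a common base, using 10% non-immune, blood-group-compatible serum or 0.5% AlbuMAX II. Grow clone and parent separately in each for two cycles, so that the shock of switching is not scored as a cost. Then combine synchronized rings 1:1 in replicate wells, matching erythrocytes and handling throughout.

Collect DNA at the start and every 48 hours for seven cycles. Calibrate the droplet assay on known mixtures, and fit ln[p/(1−p)] against cycle for quantifiable knockout fractions p. Report the negative slope for each medium, with a test of the cycle-by-medium interaction.

EBA-175 may prove indifferent to the supplement, since the evidence for this effect is narrow. If the media agree closely, including with a second clone and fresh serum and red cell sources, later work can stay in AlbuMAX.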